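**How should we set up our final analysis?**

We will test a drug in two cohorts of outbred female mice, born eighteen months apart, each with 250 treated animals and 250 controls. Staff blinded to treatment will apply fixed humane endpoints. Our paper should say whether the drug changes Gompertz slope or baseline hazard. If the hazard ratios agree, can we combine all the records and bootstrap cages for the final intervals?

**Best answer**

Biased euthanasia decisions are the familiar concern, but blinding and fixed endpoints cover that.

You would be using agreement on a broad result to vouch for a finer one, then resampling below the level where disagreement might lie. That hides uncertainty. When neural networks are matched to auditory cortex, two metrics can agree on the ordering of brain regions yet pick different best layers, and resampling under one metric never shows it.

Your hazard ratio is the broad ordering, and your Gompertz split is the exact layer. Pooling could blend two conflicting splits into one deceptively precise answer, wasting your replication.

Cohorts with matching hazard ratios can divide the benefit very differently, so fit them separately from treatment onset. Compare the slope effects using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and repeat for the baseline effects. Classify the drug only if direction and size recur, which a nonsignificant z alone doesn't establish. If they don't, report the survival benefit and show both splits without a label.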